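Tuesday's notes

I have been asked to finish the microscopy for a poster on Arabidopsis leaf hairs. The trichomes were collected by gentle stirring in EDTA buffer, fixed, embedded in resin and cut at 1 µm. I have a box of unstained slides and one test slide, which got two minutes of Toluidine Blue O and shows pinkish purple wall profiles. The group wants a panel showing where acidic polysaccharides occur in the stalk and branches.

These cells have been sectioned, so the wall is exposed at every cut face. The stirring would matter if I were staining them whole. Whole stirred Arabidopsis trichomes mostly remain pale after five minutes and should get about an hour, probably because their undamaged walls are slow to admit dye. Here the knife has already provided access, and the test slide has colored normally. I will keep the usual short stain.

1. I will choose slides with flat, well-attached sections through both stalks and branches, since folds trap dye and can look like strongly stained wall.
2. I will cover the sections with the same Toluidine Blue O solution used on the test slide, at the same temperature, for two minutes. Timing each slide will keep the panel consistent.
3. I will rinse briefly with water until the runoff is clear, aiming the stream beside the sections so that they stay attached.
4. I will mount them in water and examine them promptly under bright field, because drying can shift the hue.
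5. I will set the white balance on an empty area and hold the illumination and exposure constant for all photographs.
6. I will record pinkish purple wall as positive for acidic polysaccharides and note faint or clear regions separately. Before calling any pattern typical, I will look for it in profiles from several cells, bearing in mind that oblique cuts make walls appear wider.
7. I will assemble representative stalk and branch images with scale bars, and give the isolation method, section thickness and staining time in the caption.

The caption will describe the color as consistent with pectin, without claiming an amount. Nothing here calls for a longer incubation, so I can stain and photograph the slides this afternoon.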